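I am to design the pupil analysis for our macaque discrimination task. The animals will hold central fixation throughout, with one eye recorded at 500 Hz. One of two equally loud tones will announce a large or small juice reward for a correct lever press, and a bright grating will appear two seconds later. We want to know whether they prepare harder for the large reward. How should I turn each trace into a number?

Anyone would ask first about gaze angle distorting the pupil image, but steady fixation takes care of that.

I am less comfortable with the timing. The deadline is predictable, so the work can be left until the last moment, and my indicator is sluggish. When a slow signal is pushed late, it changes speed well before it has travelled any distance. Its average level then says little, and a reference taken seconds earlier probably adds unrelated drift.

Here the push would be preparation for the grating, and the slow signal is the pupil. Humans appear to prepare just in time, and their mean pupil size can show no reward effect while dilation rate shows a clear one. If macaques are similar, averaging against a pre-tone baseline could have me report that the juice makes no difference when it does. For this species that is only a suspicion, and I cannot assume human latencies.

So I will make dilation rate the primary measure, and keep size beside it to see whether they disagree. The provisional human window runs from 700 ms before the target to 300 ms after. I will pool all conditions, find where the final rise begins, and fix that start before comparing rewards. A bright target calls for stopping near +200 ms in people, so I will check the monkeys' light reflex and stop sooner if needed. After confirming that the ramp is roughly straight, I will regress cleaned pupil size on time in seconds, and compare those slopes between rewards.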